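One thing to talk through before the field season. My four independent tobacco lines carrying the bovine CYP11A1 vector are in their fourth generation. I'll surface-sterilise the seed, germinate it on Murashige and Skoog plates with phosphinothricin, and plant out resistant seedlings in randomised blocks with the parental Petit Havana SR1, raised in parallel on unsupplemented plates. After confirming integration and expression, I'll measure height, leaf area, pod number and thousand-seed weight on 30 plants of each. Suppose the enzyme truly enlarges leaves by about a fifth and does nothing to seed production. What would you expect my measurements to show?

Let's list what separates our transgenics from SR1 besides the enzyme: a history of tissue culture, an insertion carrying a marker, and a few weeks on phosphinothricin. To change the answer, one of these would have to rival a 20% leaf effect or shift seed production consistently across lines.

Tissue culture and insertion damage can certainly alter size or fertility. However, we have four independent events, and several seed generations will have removed most transient culture effects. A heritable defect might make one line odd, but it is unlikely to push all four the same way. The marker is shared, but its product acetylates phosphinothricin quite specifically, and we have little reason to expect a substantial growth effect from it.

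Selection deserves a closer look because only the transgenics experience it. If it left them much smaller at transplanting, they could carry that handicap into the field. But resistant seedlings detoxify the herbicide, exposure ends at planting, and nearly all adult biomass is made afterwards. A slight early delay is plausible, while a lasting loss of a fifth of leaf area is unlikely in healthy transplants. Comparing seedling sizes at planting and measuring equivalent leaves at the same developmental stage would cover that.

So we should expect leaf area roughly 20% above SR1, with some variation between lines, and no consistent difference in pod number or thousand-seed weight. If plant-to-plant variation in leaf area is roughly 20%, thirty plants per group gives a standard error of about 5 to 6% on each difference, so the enlargement should usually be clear. Pod counts will be noisier than seed weights, and an isolated difference wouldn't be surprising. Height could stay the same or change, since larger leaves alone don't determine it.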